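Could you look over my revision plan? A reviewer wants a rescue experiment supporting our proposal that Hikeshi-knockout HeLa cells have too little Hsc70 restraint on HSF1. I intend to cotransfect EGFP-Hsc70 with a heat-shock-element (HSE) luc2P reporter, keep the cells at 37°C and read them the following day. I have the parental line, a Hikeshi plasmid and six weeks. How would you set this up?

Add a nuclear localization signal (NLS) to your EGFP-Hsc70 before you do anything else. Your cells lack the carrier that imports Hsc70, and the chaperone needs nuclear access to suppress the reporter. The knockout runs at roughly three to four times the parental signal, and your present construct will push it higher. The NLS version brings it down strongly, and further with each increase in dose.

1. Prepare NLS, untargeted and nuclear-export-tagged EGFP-Hsc70, plus a matched EGFP vector. The untargeted and export-tagged proteins are your compartment controls, and both increase the light.

2. Seed a 96-well plate with 10,000 cells in 100 μl per well, including parental wells for a baseline.

3. After 24 hours, transfect 110 ng of DNA per well, of which 37 ng is reporter. Use the other 73 ng for a dose series of each Hsc70 construct, filling up with control vector.

4. Give separate knockout wells your Hikeshi plasmid. This also lowers the signal and offers the reviewer an independent rescue.

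5. Read luminescence one day later.

6. Run qPCR for HSPA1A and DNAJB1 on parallel cultures. Firefly luciferase is an HSP70 client, so light alone does not establish a transcriptional change. The rise in your compartment controls may come from stabilized enzyme or from greater HSF1-driven transcription.

7. To examine the enzyme, express luc2P constitutively with and without added Hsc70. One day after transfection, treat half the wells with 25 μg/ml cycloheximide for two hours at 37°C. Divide treated by untreated luminescence, and compare the fraction retained with and without the chaperone.

Build the rescue figure around the NLS dose series. If the endogenous transcripts drop along with the light, tell the reviewer that supplying nuclear Hsc70 restores repression of HSF1.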